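A hasty reader of treadmill data might credit a difference in fitted slopes entirely to walking stability. But the curves, which track how similar strides drift apart, level off at different times for different signals. One fitting window catches the plateau of vertical force and only part of the rise for forward pressure position.

Cell conversion has a similar trap. Human glial progenitors give few dopamine neurons in the recipe used for fibroblasts, but many more in another base medium without the chemical cocktail, possibly because they need less help. In both cases, a uniform procedure misrepresents whatever it fits badly.

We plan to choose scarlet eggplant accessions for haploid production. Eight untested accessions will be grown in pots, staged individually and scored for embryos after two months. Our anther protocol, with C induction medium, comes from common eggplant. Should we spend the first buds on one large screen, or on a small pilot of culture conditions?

The accessions are as varied as those signals and cells, and C medium is the inherited procedure. A large screen could reject accessions that simply dislike it. A fitting window can be changed afterwards, but a medium cannot, so run the pilot.

In common eggplant, some genotypes that give only callus on C medium, with its 2,4-D and kinetin, give embryos within a month on a zeatin riboside medium. The reason is unknown, and in scarlet eggplant the effect is only a suspicion.

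1. Prepare C medium, and also 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite.
2. Plate three replicates of 15 anthers per accession on each.
3. Give eight dark days at 35 °C, then move to 25 °C in diffuse light and subculture on R regeneration medium.
4. Count embryos apart from callus, and choose each accession's medium before scaling up or dropping it.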